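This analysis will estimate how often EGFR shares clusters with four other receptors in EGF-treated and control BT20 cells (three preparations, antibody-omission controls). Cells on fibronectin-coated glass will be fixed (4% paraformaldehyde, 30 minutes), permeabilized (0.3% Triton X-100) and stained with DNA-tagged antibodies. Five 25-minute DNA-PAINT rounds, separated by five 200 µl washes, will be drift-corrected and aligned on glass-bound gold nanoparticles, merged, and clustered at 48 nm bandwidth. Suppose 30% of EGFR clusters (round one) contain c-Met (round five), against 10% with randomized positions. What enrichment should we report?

The observed and randomized fractions use the same detected receptors, so they share labeling density, but they do not share every error. Misregistration destroys real coincidences while leaving chance coincidences about the same, and therefore would not cancel in the ratio. EGFR and c-Met are imaged at least 100 minutes and twenty washes apart, and the gold reports movement of the glass, so any movement of the cell relative to the glass would go uncorrected.

To matter at a 48 nm bandwidth, that movement would need to reach a few tens of nanometers. Cells spread on fibronectin and crosslinked for 30 minutes are well anchored, and most shrinkage or extraction from fixation and Triton occurs before the first image. Gentle buffer exchanges should leave residual offsets of very roughly 5 to 15 nm, which would separate few pairs. An occasional lifted edge would appear as a local mismatch between outlines. There is no reason to correct the result upward.

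The other possible difference is the space available to the receptors. Real receptors are confined to cells, so scattering randomized positions over bare glass would lower the baseline. Explaining the entire excess this way would require receptors to be confined to only about a third of the randomized area. That is unlikely with an ordinary cell mask over flat membrane, although ruffles could contribute locally. Randomization should stay within each cell and move each receptor's repeated localizations together, so that both datasets are clustered on equal terms.

The value to report is a threefold enrichment over random placement, with 30% observed against 10% expected, an excess of 20 percentage points. It should be calculated separately for EGF-treated and control cells, each against its own baseline, and described as sharing of detected clusters at this spatial scale, which does not by itself establish direct binding.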